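An effect can shrink while an experiment is still running, so that a late sample understates it.

In yeast, silenced DNA strongly resists a newly induced foreign RNA polymerase. With prolonged induction, transcripts leak through, possibly because the enzyme exploits brief openings. Protection that is striking at two hours looks feeble in continuously induced cultures.

In fish tanks, low antibiotic doses alter the water's bacteria, but the difference can fade within a week after dosing ends, possibly through water exchange. Untreated tanks change too, so comparisons need same-day controls. The two cases share a limited window for measurement, though their mechanisms differ.

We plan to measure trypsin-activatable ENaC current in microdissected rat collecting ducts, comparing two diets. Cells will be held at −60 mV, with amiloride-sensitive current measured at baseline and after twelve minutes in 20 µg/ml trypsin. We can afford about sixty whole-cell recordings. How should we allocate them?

Allocation depends on whether that lone endpoint catches the response, because replication cannot restore a signal that has passed.

| Part | Yeast | Tanks | Tubules |
|---|---|---|---|
| Trigger | Induction | Antibiotics | Trypsin |
| Signal | Protection | Altered community | Extra current |
| Late sample | Continuous induction | After washout | Twelve minutes |
| Matched control | Unsilenced strain | Untreated tank | None yet |

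In mouse tubules, the response usually peaks within 3–5 minutes and then declines, probably through channel degradation. Early collecting duct currents also run up without treatment. Both are only suspicions in rats, but the plan could understate activation or mistake unequal drift for a dietary effect on cleavage.

Spend about a dozen recordings on treated and mock time courses, cycling 4 µM amiloride every two minutes out to twelve minutes. Divide the rest among four groups, trypsin and mock for each diet, with several rats per diet. Keep cycling in every recording, normalize to the −1 minute cycle, and read at +3 minutes, shifting that time for all groups beforehand if the pilot peaks elsewhere. From each treated value, subtract the mean for that diet's mock cells at the same time.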